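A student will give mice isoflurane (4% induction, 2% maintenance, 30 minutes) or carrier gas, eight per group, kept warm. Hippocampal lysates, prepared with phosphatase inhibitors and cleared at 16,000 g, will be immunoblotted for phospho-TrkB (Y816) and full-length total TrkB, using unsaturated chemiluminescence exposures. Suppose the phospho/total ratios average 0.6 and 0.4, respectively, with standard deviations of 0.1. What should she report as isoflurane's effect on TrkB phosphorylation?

The difference is 0.2 on a baseline of 0.4. With eight mice per group and standard deviations of 0.1, its standard error is 0.05, giving t of about 4 on 14 degrees of freedom. That is well clear of the scatter, so what matters is whether the ratio reflects TrkB phosphorylation in the animal.

One concern is antibody specificity, since the sequence around Y816 resembles the corresponding sites in TrkA and TrkC, which run at similar sizes. TrkA is scarce in hippocampus, while TrkC is present and could contribute. However, if another protein supplied a generous quarter of the control signal, or 0.1, it would have to triple to explain the whole increase. An unchanging contaminant would instead make her underestimate the fold change. With TrkB abundant in this tissue and a band aligned with the full-length receptor, TrkB is much the likeliest source. Immunoprecipitating TrkB before blotting would confirm that, but she does not need it to report the result.

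The other concern is timing. Phosphotyrosine can turn over in seconds to minutes, and the inhibitors only act after lysis. Thirty minutes is ample for a signaling response, but a recovery period or slow dissection could erode it. Equal proportional losses would cancel in the fold change, so creating this effect would require consistently greater loss in controls. There is no reason to expect that with prompt, matched collection at the end of exposure. Keeping the mice warm also deals with hypothermia, which can itself raise brain protein phosphorylation.

She should report that 30 minutes of isoflurane increased hippocampal phospho-TrkB (Y816) immunoreactivity relative to full-length TrkB by about 50%, from 0.4 ± 0.1 to 0.6 ± 0.1 (mean ± SD; difference 0.20, 95% confidence interval about 0.09 to 0.31; p ≈ 0.001). These are relative signals from two antibodies, so they do not mean that 40% and 60% of receptors were phosphorylated.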